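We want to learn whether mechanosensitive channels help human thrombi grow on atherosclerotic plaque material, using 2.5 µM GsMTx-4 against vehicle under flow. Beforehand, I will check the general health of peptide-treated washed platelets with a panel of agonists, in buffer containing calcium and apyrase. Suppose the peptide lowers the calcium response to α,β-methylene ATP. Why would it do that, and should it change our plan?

Expect that drop. Your agonist opens the ATP-gated channel P2X1, and GsMTx-4 cuts this response by about 40% in washed human platelets. The drop alone does not reveal the mechanism. Off-target inhibition could explain part of the peptide's effect on thrombi. Alternatively, though this is untested, mechanosensitive channels could promote ATP release that activates P2X1.

It matters because P2X1 supports thrombus growth on collagen, so a vehicle comparison may exaggerate the mechanosensitive role. Adding the antagonist NF449 works in PPACK-treated blood on collagen at arterial shear, but plaque needs its own check.

Confirm that 1 µM NF449 abolishes the washed-platelet response to 10 µM α,β-methylene ATP, with external calcium and 0.32 U/mL apyrase. Then split each donation into vehicle, 2.5 µM GsMTx-4, 1 µM NF449, and both. Report GsMTx-4 relative to vehicle as the total effect, and both relative to NF449 as action beyond P2X1.

Keep all four arms unless NF449 is active in your medium yet leaves thrombi unchanged, in an assay able to detect a drop much smaller than the peptide's.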